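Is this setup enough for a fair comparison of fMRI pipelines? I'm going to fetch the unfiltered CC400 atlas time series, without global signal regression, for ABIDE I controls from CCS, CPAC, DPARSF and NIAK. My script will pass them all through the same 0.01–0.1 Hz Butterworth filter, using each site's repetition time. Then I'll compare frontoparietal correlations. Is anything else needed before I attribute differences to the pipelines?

Yes, that setup is enough, and you can run it as planned.

The trouble with this release comes when people rely on its ready-made "filtered" regional series without global signal regression. CCS, CPAC and DPARSF supply band-passed data under that label, but NIAK supplies an exact copy of its unfiltered data. Comparing those downloads mixes the effect of filtering with the effect of the pipeline.

Your script starts from unfiltered series and applies one filter to them all. Every pipeline therefore gets the same treatment, and the mislabelled files never enter your analysis, however they came about.

Calculate the frontoparietal correlations for each person and pipeline, apply the Fisher transformation, and compare pipelines with participant as the repeated factor. Describe your filter settings in the methods. Don't take a low NIAK value as a sign that your filter failed, since its connectivity in these ABIDE I series is already much weaker before filtering, for a reason yet to be pinned down. Go ahead and report what you find as differences between the pipelines' outputs.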